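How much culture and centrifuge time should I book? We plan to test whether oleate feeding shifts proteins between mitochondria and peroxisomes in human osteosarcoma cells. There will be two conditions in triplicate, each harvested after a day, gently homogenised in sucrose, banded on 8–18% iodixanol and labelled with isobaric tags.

The booking depends on whether your separation puts origin and destination in different places. Movement between two compartments that behave alike barely changes a profile, and replication does little to recover it.

Your gradient sorts by density, and these two organelles can band close together on it, so real relocation could read as no effect of oleate.

In these cells, closely spaced pelleting steps after gentle lysis can resolve the pair better, probably by exploiting size. They also take about a quarter of the cells and a third of the fractionation time. Findings differ among labs, so book a pilot first. Clear the lysate at 200 × g, collect nine pellets at increasing force to about 120,000 × g, and save the supernatant. Blot these beside one gradient for both organelles' markers. If pelleting separates them better, schedule all six preparations that way, allowing about one and a half gradients' worth of cells altogether.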